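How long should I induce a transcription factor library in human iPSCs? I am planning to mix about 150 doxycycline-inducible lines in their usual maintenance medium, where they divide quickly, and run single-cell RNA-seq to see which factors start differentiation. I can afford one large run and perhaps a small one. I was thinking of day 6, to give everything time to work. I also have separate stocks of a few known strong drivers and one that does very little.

Use those stocks before committing to day 6. In mouse embryonic stem cells in serum and LIF, many potent factors change the transcriptome within a day, and some then fade from the pool through lower net growth and more death. Day 1 gives more hits there than day 3 or 5. My own view is that differentiating is what costs them, and your human cells might run on a different clock.

Grow two or three strong lines and the weak one in your medium, each with and without doxycycline. At 24 and 72 hours, count live cells and measure a few pluripotency and lineage markers.

Whichever schedule follows, score factors by transcriptomic distance from controls and list cell numbers alongside. Retest any early hit that disappears, as missing cells are no evidence of inactivity.

If the markers move by 24 hours and the strong lines lag by 72, spend your large run on day 1 and the small one around day 3 for slower responders. Otherwise, keep the large run late.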